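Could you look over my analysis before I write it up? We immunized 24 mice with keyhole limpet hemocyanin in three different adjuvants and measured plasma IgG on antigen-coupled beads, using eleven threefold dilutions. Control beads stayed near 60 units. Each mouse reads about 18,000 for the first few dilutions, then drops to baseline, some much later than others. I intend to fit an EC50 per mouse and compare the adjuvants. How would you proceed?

Go ahead with EC50. I would hesitate if your animals leveled off at widely different signals, as plasma on beads sometimes does. A midpoint ignores how tall its curve is, so it can make a low responder look strong, and an area or fixed-dilution signal may then rank samples better. But each of your mice reaches about 18,000, and they differ in when the signal drops. That horizontal displacement is exactly what EC50 measures.

1. Subtract the control-bead signal from each reading.
2. Fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), with d as the reciprocal dilution.
3. Check the residuals, and confirm that slopes are broadly similar and each midpoint has measured points on both sides.
4. Compare log EC50 among adjuvants by one-way ANOVA, provided the spreads are comparable, with the mouse as the experimental unit.
5. Report geometric mean titers and their ratios, with confidence intervals.

There is no reason to add a readout based on height. Your most concentrated wells would give nearly the same value for every animal.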